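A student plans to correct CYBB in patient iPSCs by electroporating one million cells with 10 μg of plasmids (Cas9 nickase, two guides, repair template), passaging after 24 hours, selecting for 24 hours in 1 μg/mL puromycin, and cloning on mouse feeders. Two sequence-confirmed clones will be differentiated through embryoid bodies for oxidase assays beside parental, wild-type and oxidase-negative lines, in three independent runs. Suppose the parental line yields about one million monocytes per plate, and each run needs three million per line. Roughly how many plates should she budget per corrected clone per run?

The arithmetic gives three plates, provided the corrected clones yield as the parental line does, so the question is whether editing and cloning would reduce that yield.

Electroporation and a day of puromycin kill many cells, but the stress is transient, and the survivors will go through weeks of expansion before she makes embryoid bodies. Paired nickases also keep off-target damage low. A clone could carry a chromosomal abnormality or have drifted in its differentiation capacity, and a halved yield would double her plate requirement. However, that is an occasional clone-specific problem, and it is not the expected result for undifferentiated clones with a normal karyotype. Having two clones gives her some protection. Restoring CYBB should not itself change the yield, since the oxidase is needed for the respiratory burst and monocytes form without it.

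She should expect roughly one million monocytes per plate and budget about three plates per corrected clone per run, with a fourth as a sensible margin for ordinary variation and harvest losses. Across two clones and three runs, that is 18 plates, or 24 with spares.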